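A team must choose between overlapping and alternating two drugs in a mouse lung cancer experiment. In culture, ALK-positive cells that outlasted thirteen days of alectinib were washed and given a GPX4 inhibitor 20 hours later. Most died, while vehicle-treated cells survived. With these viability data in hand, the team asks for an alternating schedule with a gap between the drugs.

**Do these data justify a gap?**

They do not, because ALK can stay suppressed after washing. The killing may reflect combined inhibition, which a gap could remove.

**What should be measured first?**

Recovery timing is uncertain, so follow phospho-ALK/total ALK after washing, including dosing and readout, against parental and on-drug controls.

**What would support alternating?**

At the earliest recovery, test the GPX4 inhibitor with and without alectinib, and recheck tolerance. Killing without alectinib supports trying alternation. If tolerance and sensitivity both fade, the choice remains unresolved.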